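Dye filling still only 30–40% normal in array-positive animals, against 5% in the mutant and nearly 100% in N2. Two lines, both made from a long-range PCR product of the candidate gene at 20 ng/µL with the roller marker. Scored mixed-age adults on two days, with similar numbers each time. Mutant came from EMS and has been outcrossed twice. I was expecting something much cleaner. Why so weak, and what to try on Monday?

My bet is real rescue weakened by mosaicism. Rolling reports the array in the hypodermis, so rollers can still lack it in the sensory neurons or glia. Next likeliest is the wrong dose, since ciliary genes can be sensitive to overexpression, then an incomplete or faulty PCR product, then a second EMS mutation.

On Monday, stain staged L4s and day-one adults alongside nonrolling siblings, since some dye-filling defects change with age. Score each amphid and phasmid separately, and start crossing an array into N2.

- Bright neurons beside blank ones, or one-sided filling, suggest mosaicism. Reinject with a ciliated-neuron marker such as osm-6p::GFP and score DiI in green cells.
- If the array impairs filling in N2, the dose is too high. Reinject at 2 to 5 ng/µL, with carrier to 100 ng/µL.
- Uniformly faint filling points toward the fragment. Sequence it, check for missing upstream exons, and try a fosmid.
- If marked cells still fail with a fosmid, outcross four more times and test complementation against an independent allele.

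To save a round, inject at both 2 and 20 ng/µL with the GFP marker that same day, using pooled PCRs, and keep at least three lines each. If rescue stays partial, revert the EMS lesion by CRISPR, which settles causality at normal dosage.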